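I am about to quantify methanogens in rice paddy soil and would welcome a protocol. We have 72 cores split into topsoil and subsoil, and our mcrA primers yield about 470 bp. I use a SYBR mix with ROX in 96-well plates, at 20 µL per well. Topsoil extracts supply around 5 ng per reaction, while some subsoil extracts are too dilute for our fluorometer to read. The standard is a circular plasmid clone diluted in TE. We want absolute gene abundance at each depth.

Your main risk is the enormous range of total DNA between wells. At this amplicon length, DNA-poor reactions may run at much lower efficiency than DNA-rich ones. Your standards and weakest subsoils could both lag behind the topsoils, which would overstate topsoil abundance and exaggerate the depth effect. You would not necessarily see anything wrong in the standard curve.

1. Obtain a non-target DNA, such as pUC19, and confirm that the mcrA primers have no sites in it.
2. Add it to the single master mix that feeds the whole plate, including controls. This is the step that matters most. Spiking only the TE would rescue the standards and leave the subsoils behind. Per well, use 10 µL of 2x mix, 0.2–0.4 µM of each primer and 1 µL of 1 ng/µL carrier, with template and water making up the rest. The final carrier concentration is 0.05 ng/µL.
3. Digest the clone once outside the insert, then requantify it. The linear form still needs carrier.
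4. Devote a first plate to your top and bottom standards and soils from both depths, each with 0, 0.025, 0.05 and 0.1 ng/µL carrier. Do not skip this, because the finding comes from a single laboratory and varies with the reagent.
5. Take the ROX-normalized data, with no baseline removed, into LinRegPCR. After it estimates baselines, obtain each well's slope of log10 fluorescence versus cycle from four to six exponential points. Convert it to a percentage with 100 × (10^slope − 1).
6. Adopt the lowest concentration that gives standards, topsoils and subsoils similar values in the 70–110% window. Stay at or below 0.1 ng/µL to avoid inflated readings.
7. Run the cores, then repeat the calculation with thresholds covering a factor of ten. Shifting abundances point to unequal efficiencies.
8. Inspect the blanks and melt curves, assess humic inhibition independently and, if possible, include known methanogen genomic DNA at high and low input.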